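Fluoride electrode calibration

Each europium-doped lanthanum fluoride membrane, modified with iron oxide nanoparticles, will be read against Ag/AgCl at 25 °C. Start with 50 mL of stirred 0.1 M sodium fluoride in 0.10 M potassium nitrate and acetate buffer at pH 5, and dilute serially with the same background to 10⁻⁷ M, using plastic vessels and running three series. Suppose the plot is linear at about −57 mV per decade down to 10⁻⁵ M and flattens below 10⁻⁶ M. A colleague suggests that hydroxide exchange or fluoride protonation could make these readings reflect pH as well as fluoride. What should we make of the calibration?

At pH 5, hydroxide is about 10⁻⁹ M, a hundredth of even the lowest fluoride standard, and the membrane prefers fluoride. Hydroxide exchange is therefore far too small to explain the flattening. Hydrogen fluoride has a pKa near 3.2, so only about 1.5% of the fluoride is protonated, equivalent to roughly 0.4 mV. Because every dilution uses the same buffer, that fraction stays essentially constant and is absorbed into the intercept without changing the slope.

The measured −57 mV per decade is close to the theoretical −59.2 mV at 25 °C. Flattening below 10⁻⁶ M is expected for lanthanum fluoride, because slight membrane dissolution and trace fluoride in the reagents become comparable with the amount added.

The calibration shows a genuine, near-Nernstian fluoride response from 0.1 M to 10⁻⁵ M, with a detection limit of roughly 10⁻⁶ M. No pH correction is needed. Use the linear range for quantification, with samples prepared in the same nitrate and acetate background.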